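Have you ever wondered how a CT scanner can give a precise but wrong calcium concentration? It compares attenuation at two X-ray energies, and software designed for iodine adjusts that ratio for body size. Calcium's ratio varies less than iodine's, so the adjustment overshoots, and sequential abdominal scans read low.

Neuroscientists face something similar when they adopt a faster fluorescent reporter of neuronal activity. Its peaks can be much smaller, partly because they slip between frames and probably also because they accumulate less. Judged by the old norms, a healthy animal looks impaired. Each yardstick treats one substance's habits as universal, which brings me to your proposal.

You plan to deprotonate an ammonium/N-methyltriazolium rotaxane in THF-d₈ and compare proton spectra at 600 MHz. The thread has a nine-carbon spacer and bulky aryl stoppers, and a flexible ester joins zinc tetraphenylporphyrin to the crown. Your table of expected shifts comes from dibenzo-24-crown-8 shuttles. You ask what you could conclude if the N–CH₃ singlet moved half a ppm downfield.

Your table is the iodine setting, or the old reporter's norm. It describes molecules with no large aromatic surface to bring against the thread, and so predicts an upfield move. Against it, you might conclude that the ring had missed its station, and condemn a healthy molecule.

Those cases can only tell you to doubt the table. The direction is a particular fact about these rotaxanes: with a flexibly tethered porphyrin, the methyl moves roughly 0.6 ppm downfield. Probably the protonated dication is the more tightly folded state, with the porphyrin shielding the empty triazolium, and shuttling disrupts that contact. Since the sign reverses, you can't just scale the old value down, as you might a fluorescence benchmark.

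Your supposed result would therefore fit successful switching. To establish it, look for changes near +1.5 ppm at the triazolium C–H, +0.7 at the adjacent CH₂ and −1.2 at the methylenes flanking the ammonium. If they agree, write that the ring has moved, and offer folding as the likely explanation for the methyl.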